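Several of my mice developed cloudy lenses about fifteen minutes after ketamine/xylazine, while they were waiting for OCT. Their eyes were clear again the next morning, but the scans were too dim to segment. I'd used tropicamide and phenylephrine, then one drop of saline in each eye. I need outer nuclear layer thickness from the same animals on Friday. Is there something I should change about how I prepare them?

Yes, keep the corneas covered from the moment each mouse goes down. This sounds like the reversible lens opacity that mice get under ketamine/xylazine. It comes mainly from evaporation from unblinking eyes, made worse by cooling and xylazine, and a saline drop only protects for a few minutes. Since they cleared overnight, they should be fine to scan on Friday.

1. Get the OCT ready first, and anaesthetise one mouse at a time so that none has to wait.
2. Dilate while the mouse is awake, about ten minutes before scanning. Tropicamide alone is often enough, so add phenylephrine only if the pupil stays small.
3. As soon as the mouse stops moving, cover both eyes generously with a clear, water-based gel such as 0.3% hypromellose. Add mouse contact lenses if you have them. Avoid petrolatum ointment until afterwards, because it blurs the image.
4. Hold body temperature near 37 °C from injection through recovery, including on the imaging stage.
5. Just before scanning, wick off excess gel and smooth the surface with artificial tears. Without a contact lens, rewet every minute or two. Keep the other eye under gel, since it's easy to let that one dry while you align.
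6. Take the scans you need for thickness first, centred on the optic nerve head, aiming to finish both eyes within ten to fifteen minutes of injection.

If the image dims, rewet the eye and check alignment. Immediate improvement points to the tear film or positioning, whereas haze behind the pupil is the lens. In that case, cover the eye, keep the mouse warm and try the other side. Clearing can outlast the anaesthetic, so rescanning another day is better than topping up. If it keeps happening, use isoflurane at about 1.5% for maintenance if your protocol allows, still with gel.

Run the segmentation before each mouse leaves the stage. If it struggles, averaged B-scans often still allow manual outer nuclear layer measurements at fixed distances from the nerve head.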